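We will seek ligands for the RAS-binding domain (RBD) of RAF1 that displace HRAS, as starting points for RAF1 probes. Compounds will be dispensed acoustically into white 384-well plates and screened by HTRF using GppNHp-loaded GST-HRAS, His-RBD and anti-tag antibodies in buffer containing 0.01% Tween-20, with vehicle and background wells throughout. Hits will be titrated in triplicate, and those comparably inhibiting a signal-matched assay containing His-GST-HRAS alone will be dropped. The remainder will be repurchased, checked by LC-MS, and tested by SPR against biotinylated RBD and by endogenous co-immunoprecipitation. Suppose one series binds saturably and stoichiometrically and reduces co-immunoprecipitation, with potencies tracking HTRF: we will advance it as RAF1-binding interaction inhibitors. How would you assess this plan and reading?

A falling HTRF signal could mean that HRAS has left the RBD, but it could also mean that a compound absorbs light, quenches the donor or disturbs an antibody's grip on its tag. So we need the counter-screen to suffer those artefacts as much as the primary assay does. His-GST-HRAS carries both tags and uses the same detection reagents, and matching the signal makes it unlikely that an overly bright control hides interference. A true RBD ligand should pass, because there is no HRAS–RBD interface to break.

That control lacks the RBD, however, so it could miss compounds that aggregate with or damage that domain. Tween-20 reduces colloidal aggregation, and nonspecific association would rarely give saturable, stoichiometric SPR binding. Repurchase and LC-MS address mistaken identity and degradation. Trace metals could escape LC-MS, but a contaminant would struggle to produce the binding response expected for the compound's mass, with potencies tracking across a series.

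Could the compounds instead act on HRAS or its nucleotide loading? HTRF alone would allow that, but SPR shows binding to the RBD without HRAS or the detection antibodies. Agreement in potency then links that binding to displacement.

We might also worry that an isolated domain behaves differently from full-length RAF1, which is what endogenous co-immunoprecipitation tests. Reduced recovery alone could reflect less active RAS, protein loss or disruption after lysis. The first two are unlikely to follow the biochemical potencies by coincidence, and the third would still be inhibition of the native interaction. We have not established the exact binding site or selectivity over ARAF and BRAF, but our claim requires neither.

We should go ahead as planned and, given those results, advance the series as RAF1-binding interaction inhibitors. The assays have largely different weaknesses, so we can be fairly confident that the risk of a shared artefact is low.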